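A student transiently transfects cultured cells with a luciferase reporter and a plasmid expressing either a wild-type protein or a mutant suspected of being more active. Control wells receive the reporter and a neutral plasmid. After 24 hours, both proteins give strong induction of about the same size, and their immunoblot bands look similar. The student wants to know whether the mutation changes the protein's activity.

Question 1. How do readings like these come about?

The cells keep making the protein, which drives luciferase production until some step becomes limiting. A stronger variant reaches that limit first, and a weaker one can arrive later. Matching signals at 24 hours could therefore reflect either equal activity or a hidden difference as large as about threefold.

Question 2. What should the student do next?

The student should repeat the transfection and lyse at about 9 hours, even if the protein signals indirectly from a membrane. If material permits, a 24-hour titration should follow, doubling effector from about 6 ng per well of a 24-well plate, with reporter and total DNA unchanged. One modest dose reduction may not escape the plateau.

Question 3. Which comparison can be trusted?

Both variants must exceed the control, respond to further time or plasmid, and be equally abundant. Under that condition, the student calculates each induction over control and divides mutant by wild type. Support for 9 hours is narrow, so these checks need repeating for every cell line and reporter.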